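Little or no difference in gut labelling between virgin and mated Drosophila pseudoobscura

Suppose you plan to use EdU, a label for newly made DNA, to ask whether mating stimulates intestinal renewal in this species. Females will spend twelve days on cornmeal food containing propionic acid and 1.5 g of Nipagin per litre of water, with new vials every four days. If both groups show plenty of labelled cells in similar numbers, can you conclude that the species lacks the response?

Possible explanation: The virgins may not be providing a resting baseline. In the laboratory Drosophila of one facility, virgin females' vials repeatedly form a mucous film on preserved cornmeal, malt and syrup food. That film probably stimulates gut renewal. If the same holds for your species and food, extra labelling in virgins could conceal a response to mating. Dissecting more flies or adjusting the stain would leave such a bias in place.

Diagnosis: Set up several vials of each group at your normal density and temperature, with the four-day transfers. Inspect the food daily for all twelve days and note any film against the group. If neither group develops it, keep the recipe and assess the labelling as you normally would.

Action if film is present:

1. Prepare your normal food and a version with 3 g of Nipagin per litre of water, with equal solvent in each. Treat the doubled preservative as a practical candidate whose benefit you still have to show.

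2. Keep virgin and mated females on each food in parallel.

3. Score film and labelled cells. Average the guts from each vial, and use those averages as replicates.

4. Check whether the preservative affects the flies. Count deaths and eggs, and compare labelling between foods in mated vials that have no film.

Reading the outcome: When film and virgin labelling both decline and the checks in step 4 show no side effects, move both groups to the modified food. When film disappears but labelling stays the same in both groups, the film is an unlikely explanation for your result. When film remains, or the preservative affects the flies, first try giving both groups fresh normal food every day or two, then look again.

Before reporting: If film was confined to the virgin vials, repeat the comparison on film-free food, whatever the first result, and draw your conclusion about the species from that repeat.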